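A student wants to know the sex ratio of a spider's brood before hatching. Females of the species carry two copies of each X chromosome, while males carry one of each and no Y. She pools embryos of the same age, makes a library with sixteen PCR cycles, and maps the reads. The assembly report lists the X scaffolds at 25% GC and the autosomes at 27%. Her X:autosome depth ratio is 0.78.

**1. The X scaffolds are two points lower in GC, in an amplified library from an AT-rich genome. Why does that matter?**

PCR can recover very AT-rich fragments poorly, lowering X depth without any change in copy number. In the roundworm Strongyloides ratti, a similar gap is thought to explain why females can show only about 70% of the expected X depth. The standard calculation, 2(1 − 0.78), makes this brood 44% male, yet that whole signal could be technical. Neither deeper sequencing nor keeping only unique reads would remove it.

**2. How should she obtain the male fraction?**

She must first establish b, the ratio that females give. Ideally, she sequences replicate libraries from known females, such as leg tissue from adults, with the embryos' DNA input, polymerase, cycle count, platform and mapping filters.

Without females, she can model b from the pool:

- She cuts uniquely mappable sequence into windows about one fragment long.
- She averages autosomal depth within narrow GC bins.
- She assigns each X window its bin's average, discarding windows whose bins have little autosomal data.
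- She divides mean predicted X depth by mean autosomal depth to get b, and recalculates the observed ratio R on the same windows.

The male fraction is then 2(1 − R/b), assuming equal DNA per embryo. With summary depths alone, she would need a baseline from this spider and a similar protocol, and the answer would be provisional.

**3. How can she tell whether to trust it?**

Findings differ among laboratories, and GC modelling is not proven to restore equal coverage, so she should test known adults. Their corrected ratios should be near 1 for females and 0.5 for males, and steady across GC bins and X scaffolds. Replicates supply the uncertainty, since a 5% error in b can move the estimate by about ten percentage points. An answer far outside 0–100% means the calibration failed.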